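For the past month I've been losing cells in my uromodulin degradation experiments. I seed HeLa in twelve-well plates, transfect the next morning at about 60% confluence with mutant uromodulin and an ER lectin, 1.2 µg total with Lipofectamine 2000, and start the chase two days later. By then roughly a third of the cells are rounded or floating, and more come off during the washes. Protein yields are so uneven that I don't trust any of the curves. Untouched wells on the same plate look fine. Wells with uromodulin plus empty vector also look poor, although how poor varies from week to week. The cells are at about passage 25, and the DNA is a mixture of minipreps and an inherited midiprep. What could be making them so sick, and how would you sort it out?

My best bet is transfection toxicity, made variable by endotoxin in your DNA. Make fresh endotoxin-free preps, including empty vector. Transfect at 80% confluence with 0.5 µg total DNA and 1 to 1.5 µl Lipofectamine, change the medium after four to six hours, and chase at 24 hours.

To identify the cause, run one plate comparing lipid alone, old and clean empty vector, and clean uromodulin. Death with lipid alone means using less or trying FuGENE HD. Death with only old DNA implicates the preps. If only uromodulin hurts, suspect ER stress and reduce it to 100 to 200 ng.

If trouble persists, test for mycoplasma and thaw younger cells. For more even yields, split one transfected pool into all the chase wells and wash gently.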